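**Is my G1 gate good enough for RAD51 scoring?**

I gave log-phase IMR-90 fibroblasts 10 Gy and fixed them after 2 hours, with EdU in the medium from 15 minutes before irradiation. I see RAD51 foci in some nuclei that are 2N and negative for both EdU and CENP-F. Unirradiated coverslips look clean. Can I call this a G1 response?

**Best answer:** Not yet. Those cells are in G1 now, but may have been irradiated in G2 or mitosis and then divided, even at that dose and interval. Such daughters never incorporate your EdU.

Run sham and irradiated coverslips with vehicle or 50 ng/mL nocodazole, present from 1 hour before irradiation until fixation. Exclude mitotic and 4N cells, then compare the sham-subtracted G1 responses. Provided S/G2 cells still form foci in nocodazole, losing the response suggests inherited damage, while keeping it supports G1 recruitment. Until then, write only "G1 at fixation."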